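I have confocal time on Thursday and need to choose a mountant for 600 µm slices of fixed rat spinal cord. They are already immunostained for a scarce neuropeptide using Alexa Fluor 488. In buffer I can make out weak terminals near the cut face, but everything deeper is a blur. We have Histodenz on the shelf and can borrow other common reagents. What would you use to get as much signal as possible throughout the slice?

Xanthene dyes, including Alexa Fluor 488, give less light in iohexol (Histodenz), and higher concentrations cost more signal. Related iodinated contrast agents also dim them. Standard RIMS, at roughly 80-88% iohexol, is therefore a poor default for your terminals. I would use OPTIClear, which needs only 32% because other solutes make up the refractive index.

1. Combine 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and 3.2 g iohexol with a little water. Once they dissolve, titrate to pH 7-8 with HCl and top up to 10 mL.
2. On Thursday, rock the washed slices in at least three tissue volumes at 37 °C for six hours.
3. Image straight away in the incubation liquid, then move them back to PBS, since prolonged storage in the medium weakens the signal.

This reduces the dimming but does not remove it. Its advantage for your terminals is an inference, so test both media on spares beforehand. With settings unchanged, divide background-subtracted surface intensity in medium by its earlier value in buffer, and check that deep terminals stand above background.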